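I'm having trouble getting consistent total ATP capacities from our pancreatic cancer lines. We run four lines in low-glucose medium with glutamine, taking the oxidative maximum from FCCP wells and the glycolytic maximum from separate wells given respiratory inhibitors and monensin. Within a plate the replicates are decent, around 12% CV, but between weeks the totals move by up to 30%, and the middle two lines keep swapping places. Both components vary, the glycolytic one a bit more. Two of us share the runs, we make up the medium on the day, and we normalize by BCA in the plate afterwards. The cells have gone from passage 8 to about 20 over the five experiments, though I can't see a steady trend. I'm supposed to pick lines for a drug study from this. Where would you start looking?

I'd start with cell state and normalization, since both components move. Replot the five runs before and after BCA correction, marked by operator. If the raw rates are steadier, switch to nuclear counts, because washing drug-treated wells can lose cells.

If both raw rates move together, standardize flask confluence, last feed and seeding time, using a five-passage window. If they move independently, set the medium to pH 7.4 at 37°C, measure its buffer factor each run, and retitrate FCCP per line. Having each of you prepare half a plate from one suspension will expose handling differences. If the glycolytic maximum still wanders, add identically treated glutamine-only wells, since some acidification after inhibitors and monensin may not be glycolysis. As a rough check, see whether your ranking survives subtracting their signal.

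For the drug study, take the consistently highest and lowest lines. Express each line relative to its plate's mean, and if the middle two still swap, call them tied and choose on genotype or growth rate.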